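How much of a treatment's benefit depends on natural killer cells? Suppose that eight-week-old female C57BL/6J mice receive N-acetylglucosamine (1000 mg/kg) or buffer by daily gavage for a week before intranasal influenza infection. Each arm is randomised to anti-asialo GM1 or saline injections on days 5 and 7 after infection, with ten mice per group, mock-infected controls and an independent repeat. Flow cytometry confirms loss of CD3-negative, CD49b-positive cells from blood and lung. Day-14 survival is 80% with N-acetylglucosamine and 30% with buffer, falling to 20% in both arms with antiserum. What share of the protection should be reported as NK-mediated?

The arithmetic is tempting: a 50-percentage-point benefit falls to zero with antiserum, which suggests that all of it is NK-mediated. That step requires the antiserum to remove only NK cells, or at least nothing else important to survival.

Asialo GM1 is also expressed on activated CD8 T cells, including virus-specific effectors, and on some activated CD4 cells. Your injections on days 5 and 7 coincide with those cells expanding and entering the lung to clear influenza. Substantial loss is therefore likely, and it could erase a benefit that worked entirely through T cells. Your flow cytometry confirms that NK cells disappeared, but a CD3-negative gate cannot show that T cells were spared. The antiserum can also deplete basophils, although T cells are the greater concern here.

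The small fall in the buffer arm, from 30% to 20%, offers little reassurance. It amounts to one mouse in ten, and survival is already near the floor. Removing an essential route of viral clearance could bring both arms to that level whichever way N-acetylglucosamine acts. Saline also leaves nonspecific effects of rabbit serum uncontrolled, though these are less likely to explain so large a loss.

You should not report an NK-mediated share from these data. Report that the survival benefit was no longer seen after anti-asialo GM1 treatment on days 5 and 7, consistent with a requirement for NK cells, activated T cells or both. To separate them, count lung influenza-specific CD8 cells and activated CD4 cells after antiserum, and repeat with anti-NK1.1, which works in C57BL/6J mice, alongside isotype and CD8-depletion arms. Because anti-NK1.1 also affects NKT cells and some activated T cells, the strongest support would come from an NK-directed genetic model or restoration of protection by purified NK cells.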